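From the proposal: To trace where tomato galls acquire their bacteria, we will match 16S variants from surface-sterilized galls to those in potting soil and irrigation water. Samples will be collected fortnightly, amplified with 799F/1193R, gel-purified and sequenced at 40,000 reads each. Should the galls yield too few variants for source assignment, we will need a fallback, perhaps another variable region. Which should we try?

Colleague's comment: One of your sample types differs from the others in being mostly non-target material that carries a near copy of the marker. Such material can crowd a measurement until a varied population looks impoverished. A short list from galls could thus reflect chloroplast and mitochondrial reads, and you would miss real links to soil or water.

Changing region is unlikely to help, as the common alternatives tend to give smaller bacterial shares in galls, and primer choice itself shifts the apparent community. V5–V7 with size selection performs unevenly across labs, however. It can all but abolish host reads in poplar and olive, and still leave over 90% in your tissue.

Please write in an early sequencing pilot to find out. If it is host-heavy, make the fallback blocking oligos in the first PCR, matched to your cultivar's rRNA genes for each organelle seen and capped with a 3′ C3 spacer. Begin at a five- to tenfold excess over primer and keep the gel step. Suppressing both organelles can multiply the bacterial share by about twenty. Confirm that on three extracts run both ways, checking that no variants you need for tracing drop out.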